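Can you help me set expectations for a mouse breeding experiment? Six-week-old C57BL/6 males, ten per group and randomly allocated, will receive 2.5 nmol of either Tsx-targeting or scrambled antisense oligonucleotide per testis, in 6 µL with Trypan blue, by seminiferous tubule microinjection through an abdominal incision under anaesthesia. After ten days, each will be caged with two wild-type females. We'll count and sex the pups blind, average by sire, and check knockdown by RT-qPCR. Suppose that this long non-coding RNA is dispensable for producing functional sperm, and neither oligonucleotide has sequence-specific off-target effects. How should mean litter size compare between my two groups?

Let's start with what sets litter size. We need enough functional sperm to fertilise the eggs, and beyond that the number depends mostly on how many eggs the female releases and how many embryos survive. If Tsx is dispensable and neither oligonucleotide has sequence-specific side effects, we have changed none of these differently between groups.

Could the procedure itself reduce fertility? Opening the abdomen, handling the testes and filling the tubules can cause inflammation, pressure damage or obstruction. But both groups get the same surgery, volume, dye and oligonucleotide dose, so any damage should lower both alike. To spoil the comparison, it would have to fall mainly on one group or leave most males infertile. Random allocation makes the first unlikely, and the second is unlikely with competent injections, since mice make far more sperm than they need. We should still record males that sire nothing separately from litter size.

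Now let's draw the timeline. Sperm take roughly a week or more to cross the epididymis, and the whole of spermatogenesis takes about 35 days. Matings soon after day ten will therefore use sperm that were already in the epididymis or nearly finished when we injected. That does not change our prediction, because a dispensable RNA gives no difference whenever we mate. It does limit the reverse inference, since an RNA needed in meiosis could also give normal first litters, even with good knockdown by RT-qPCR.

So we should expect essentially the same mean litter size in both groups, roughly six to eight pups for C57BL/6 females, with about half of each sex. A chance gap of up to a pup or so would be unsurprising with ten sires per group. If we later want to use equal litters as evidence that Tsx is dispensable, we should add matings around five to seven weeks after injection and confirm that knockdown covered the relevant stages.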